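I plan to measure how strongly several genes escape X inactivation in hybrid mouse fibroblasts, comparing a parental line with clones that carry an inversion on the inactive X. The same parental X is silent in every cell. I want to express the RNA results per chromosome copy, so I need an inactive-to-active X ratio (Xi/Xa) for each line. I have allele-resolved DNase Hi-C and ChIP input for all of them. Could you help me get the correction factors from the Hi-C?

A quick tally of all Hi-C pairs would make escape per copy look too weak. In these data, pairs within a chromosome inflate the Xi count by roughly 10–20%, even after genome-wide normalization, and you would be dividing your RNA ratios by that inflated number.

Build the factors from pairs joining different chromosomes, which put cells with one Xi and one Xa within a few percent of 1. Keep deduplicated, allele-assigned primary alignments with mapping quality of at least 30. Count read ends from the Xi parent (I) and the Xa parent (A), then calculate [I(X)/A(X)] / [I(genome)/A(genome)] within each library. Check the autosomes for imbalances that would shift the denominator.

Could you simply divide each clone by the parent? That may leave a false excess, as edited clones can be more inflated. Is altered folding responsible for that difference? My guess is that it contributes, though library properties could do the same.

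Compare the interchromosomal and all-pairs ratios with your ChIP input, and confirm any imbalance by X-paint FISH. Scale the RNA by the interchromosomal ratio, switching to the input value if the two conflict.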